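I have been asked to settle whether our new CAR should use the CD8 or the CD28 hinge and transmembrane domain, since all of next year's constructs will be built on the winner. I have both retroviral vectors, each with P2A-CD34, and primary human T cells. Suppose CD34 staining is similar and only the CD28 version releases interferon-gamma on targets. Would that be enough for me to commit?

These readings arise from different proteins: staining needs CD34, while the response needs CAR. In cells like mine, one CD8-hinge CAR is poorly expressed from its CD34-marked vector despite good staining, yet works unmarked. I could therefore reject a perfectly usable hinge.

I will first blot both exact constructs for CD3ζ, with equal protein, similar CD34-positive fractions and an untransduced lane, looking for CAR above native CD3ζ. Comparable bands let me use the cytokine comparison. If either is missing or much weaker, I will retest both designs without the cassette and choose from that result.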